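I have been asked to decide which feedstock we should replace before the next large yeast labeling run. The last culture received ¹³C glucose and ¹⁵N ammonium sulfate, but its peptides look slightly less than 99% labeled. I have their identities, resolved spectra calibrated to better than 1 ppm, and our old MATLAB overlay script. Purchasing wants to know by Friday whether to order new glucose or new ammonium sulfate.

Choosing means separating two nearly interchangeable enrichments, so I need 1 ppm matching. If our script merely edits isotopicdist's abundances, it could misplace these peptides by upwards of 5 ppm, and I might blame the wrong bottle. That estimate is tentative, so subtracting an offset won't do. I'll calculate centroids directly with emass, checking that its 100% mass equals the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm. Then I'll fit both enrichments together and see which falls short.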